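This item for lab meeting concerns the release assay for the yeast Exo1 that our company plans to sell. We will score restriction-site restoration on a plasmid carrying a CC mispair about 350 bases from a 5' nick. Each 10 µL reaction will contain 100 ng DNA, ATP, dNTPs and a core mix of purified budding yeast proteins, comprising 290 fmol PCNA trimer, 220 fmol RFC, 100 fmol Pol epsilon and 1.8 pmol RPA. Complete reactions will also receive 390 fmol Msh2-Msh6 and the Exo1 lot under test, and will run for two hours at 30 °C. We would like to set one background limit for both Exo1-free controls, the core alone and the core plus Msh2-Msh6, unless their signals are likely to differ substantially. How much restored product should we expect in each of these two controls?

Your controls can restore the site only if something replaces the nicked strand across the mispair, so the issue is whether either mixture can cover those 350 bases without Exo1.

Strand-displacement synthesis is the most plausible route, since it needs no excision. It would be a real concern with Pol delta, particularly with PCNA, abundant RPA and two hours to work. Proofreading-proficient Pol epsilon, however, displaces strands poorly and tends to idle at a nick, alternately adding and removing nucleotides. Extra time should mostly produce more idling. Its proofreading exonuclease offers no shortcut, because from a 5' nick it travels away from the mispair.

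Could Msh2-Msh6 open another route? It has no nuclease or helicase activity, and your mix lacks both Mlh1-Pms1, which could make new incisions, and Rad27, which could support nick translation. Its weak recognition of CC matters mainly for the complete reaction.

Could it instead lower the background? At 390 fmol against 290 fmol of PCNA, it might compete for the clamp or obstruct synthesis near the mispair. That would produce a substantial difference only if the core already made appreciable product, which is unlikely with this polymerase.

What remains is substrate that is already cleavable, or contaminating nuclease or polymerase. The first would affect both controls equally, whereas contamination in the Msh2-Msh6 preparation could raise just one.

I would expect little or no restored product in either control, probably no more than a few percent of the DNA, and I would use one background limit. I am fairly confident of their similarity, but less sure of the absolute level. Set the numerical limit from replicates of both controls alongside a substrate-only digest, and recheck it whenever the Pol epsilon or Msh2-Msh6 preparation changes.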